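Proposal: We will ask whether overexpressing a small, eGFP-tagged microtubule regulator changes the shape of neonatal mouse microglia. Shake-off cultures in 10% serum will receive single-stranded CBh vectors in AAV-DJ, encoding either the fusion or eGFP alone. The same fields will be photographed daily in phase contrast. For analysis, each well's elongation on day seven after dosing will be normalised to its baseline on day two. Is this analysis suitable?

Review: The baseline is taken after the intervention has begun, during a period presumed silent. When that presumption comes from a technique's reputation, the effect may already be present in the reference measurement, and normalising will divide it away.

The authors evidently expect single-stranded AAV to need most of a week in microglia. If the regulator is acting by day two, their ratio will be pulled towards one, and an active protein could be declared inert.

That risk is real. In these cultures, AAV-DJ with CBh can produce uniform, low expression within one to two days at 5 × 10^4 genomes per cell, without detectable inflammatory marker induction. The speed is unexplained and findings differ between laboratories, so the authors should establish onset themselves, by recording fluorescence at 24 and 48 hours at that dose and threefold either side. In any event, the baseline photographs must precede the virus. If early expression is confirmed, day two should become the endpoint, with the experiment completed within four days of plating.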